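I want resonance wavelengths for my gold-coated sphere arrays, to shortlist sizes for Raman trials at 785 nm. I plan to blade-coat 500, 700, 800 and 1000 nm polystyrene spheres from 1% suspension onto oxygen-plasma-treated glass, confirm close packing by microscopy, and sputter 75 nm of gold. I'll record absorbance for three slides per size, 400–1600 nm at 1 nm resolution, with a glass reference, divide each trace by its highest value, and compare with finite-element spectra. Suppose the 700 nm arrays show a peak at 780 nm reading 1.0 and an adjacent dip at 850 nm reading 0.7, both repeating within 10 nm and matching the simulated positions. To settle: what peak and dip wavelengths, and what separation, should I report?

Could the normalization have produced or shifted these features? Each trace is divided by a single positive number, which rescales every point equally. That cannot create a maximum or minimum, or move one along the wavelength axis. The raw absorbance has its peak and dip in exactly the same places. Only the absolute scale is lost, so 1.0 and 0.7 mean that absorbance at the dip is 70% of that at the peak.

The positions repeat across slides within 10 nm, which is small beside the gap between them, and the finite-element spectra independently put them in the same places. Slide-to-slide variation sets the practical uncertainty, since it exceeds the 1 nm instrumental resolution. The peak is 5 nm from the laser line, within that variation, so the 700 nm spheres belong on the shortlist for Raman trials at 785 nm.

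For the 700 nm arrays, report a peak at 780 nm and a dip at 850 nm, each reproducible within 10 nm, with a separation of 70 nm.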